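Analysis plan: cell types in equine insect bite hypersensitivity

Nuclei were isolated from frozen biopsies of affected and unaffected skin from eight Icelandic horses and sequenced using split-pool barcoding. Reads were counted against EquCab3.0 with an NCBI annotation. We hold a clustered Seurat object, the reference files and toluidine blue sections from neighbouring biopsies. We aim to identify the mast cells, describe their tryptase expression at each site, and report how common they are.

Each row of our matrix inherits its name from the annotation, so a naming error reaches the results whatever the library chemistry. In EquCab3.0, reportedly with NCBI release 103, tryptase (TPSAB1/TPSB2) appears to carry the symbol RET. A search of tryptase symbols and unnamed loci would overlook that row, and we might wrongly blame the low RNA content of nuclei. We will therefore establish which row represents tryptase before comparing sites.

1. Mast cells will be defined by MS4A2, FCER1A, LTC4S, HPGDS and GATA2.
2. Their markers will be ranked by fold change against all other nuclei. Biologically unexpected names near the top will become candidates, beginning with RET.
3. Each candidate's protein will be taken from our own reference and aligned with human tryptases. Acceptance will require high homology and conservation of the catalytic histidine, aspartate and serine. Length will provide a first screen, as tryptase has about 275 residues and the true RET kinase about 1,100. No row will be renamed without this check, because our release may already be correct.
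4. If RET qualifies, we will run `FeaturePlot(obj, features = "RET")` and `VlnPlot(obj, features = "RET")` to confirm that it coincides with MS4A2 and FCER1A.
5. That row will supply the comparison between sites. Figures will read "tryptase (annotated as RET)", and the gene mapping will be corrected ahead of orthologue conversion or pathway analysis.

The report will describe the assignment as well supported but indirect, and will make no attempt to separate TPSAB1 from TPSB2.

Abundance will be assessed against the stained sections. Sequencing tends to underrepresent mast cells in equine lavage, and we do not know how well their nuclei are recovered from skin. Cluster size alone will therefore not be used to call them rare.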